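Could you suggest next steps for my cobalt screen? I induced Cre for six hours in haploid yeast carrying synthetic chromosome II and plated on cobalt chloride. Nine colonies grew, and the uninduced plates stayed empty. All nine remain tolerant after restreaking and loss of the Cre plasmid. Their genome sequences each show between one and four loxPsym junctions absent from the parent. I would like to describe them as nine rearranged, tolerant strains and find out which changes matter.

Your description is justified, and you can begin mapping. Such a claim goes wrong when its only support is an empty uninduced plate, because cells that escape recombination can make up much of an induced culture's survivors. You have read new junctions in every isolate, so the count is nine of nine by direct observation. Repeating the screen with a Cre activity reporter would add nothing to that claim.

1. Compare the nine genomes for shared junctions or overlapping affected regions. Give most weight to changes that arose independently, as identical isolates from one culture may be siblings.
2. Backcross each distinct strain to wild type, dissect tetrads, and score the spores on cobalt.
3. Use the PCR tags that distinguish synthetic from native DNA to find the region that travels with tolerance.
4. Build the suspected change into the parent and compare its growth with that of the original isolate.
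5. Measure expression on both sides of the junction. An inversion can turn down an intact gene by separating it from its 3′ untranslated region.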